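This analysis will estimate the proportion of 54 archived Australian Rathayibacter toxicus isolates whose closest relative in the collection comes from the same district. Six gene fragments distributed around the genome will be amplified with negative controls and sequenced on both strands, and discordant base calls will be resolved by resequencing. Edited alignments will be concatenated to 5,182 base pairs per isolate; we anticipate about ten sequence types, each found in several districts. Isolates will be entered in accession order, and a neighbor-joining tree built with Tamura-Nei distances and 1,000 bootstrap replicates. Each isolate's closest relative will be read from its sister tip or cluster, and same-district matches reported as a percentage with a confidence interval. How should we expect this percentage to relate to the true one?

The percentage will not be a reliable estimate of the true one, because these sequences cannot identify most isolates' closest relatives. With about ten types among 54 isolates, a typical isolate will be identical to four or more others, drawn from several districts. Neighbor-joining still draws a bifurcating tree, commonly breaking such ties by input order. If accession numbers group isolates by collection site, sister tips will share a district artificially, which could inflate the percentage. If they do not, pairings will be essentially arbitrary and could hide real local relatedness.

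Resequencing cannot separate identical sequences, and the confidence interval will not include this error. Bootstrap support is no safeguard either, since the same ties recur in every replicate.

We will therefore collapse zero-length branches, treat all equally close isolates as tied, and report the minimum and maximum same-district percentages those ties allow. Rebuilding with shuffled input will show how much order matters. Estimating the true proportion will require finer resolution, preferably whole-genome SNPs.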